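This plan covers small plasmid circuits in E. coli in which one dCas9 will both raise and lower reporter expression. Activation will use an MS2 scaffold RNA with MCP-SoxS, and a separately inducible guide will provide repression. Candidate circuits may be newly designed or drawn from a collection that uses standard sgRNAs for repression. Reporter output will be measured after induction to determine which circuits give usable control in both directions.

**Design.** New circuits will carry the same MS2 scaffold on both guides. Inducing a standard sgRNA strongly reduces activation even without a target, and a jointly regulated gene barely activates even with that sgRNA uninduced. Matched scaffolds correct both problems. The repressing guide will bind downstream of the promoter, where it represses despite recruiting SoxS.

**Measurements.** Results differ between labs, so every candidate will be tested alongside a control lacking the repression site. Each will be read with neither guide induced, either alone and both.

**Failure criteria.** A circuit fails if inducing the repressing guide lowers activation in its control. It also fails if, with that guide uninduced, it activates much less than its control.

**Alternatives.** We will not rely on trimming four bases from the sgRNA, which removes targetless interference but leaves almost no activation of a shared target. Extra dCas9 has no established benefit and is toxic at high levels.

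**Decision.** Existing mixed circuits that pass will be kept. Those that fail will receive matched scaffolds, be retested, and be accepted if they pass with sufficient repression.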